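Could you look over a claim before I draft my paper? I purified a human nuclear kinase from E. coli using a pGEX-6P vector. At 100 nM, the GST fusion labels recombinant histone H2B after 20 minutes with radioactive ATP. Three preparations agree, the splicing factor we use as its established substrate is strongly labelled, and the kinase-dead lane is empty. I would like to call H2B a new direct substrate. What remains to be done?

Most people would add a replicate and write it up, but every result you have comes from a GST fusion. Such a preparation can label a protein that the untagged kinase does not, while behaving normally on its established substrate. Your splicing factor shows only that the enzyme is active, and the dead mutant would lose tag-enabled activity too. The evidence for this comes from one kinase, so its frequency is unknown. The cleavage comparison below matters most.

1. Divide one preparation. Digest half with 3C protease, then remove free GST and protease. Take the other half through a mock treatment. Confirm cleavage and intact kinase on a stained gel.
2. Make a His-tagged version and, ideally, a FLAG-tagged one from another host.
3. Test every form on H2B and the splicing factor, matching molar concentrations, reaction times and exposures. Retain the dead control.
4. Titrate each enzyme to find its linear range. There, calculate R = (H2B signal − background) / (splicing factor signal − background). General loss of activity lowers both signals, whereas altered specificity changes R.
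5. If another kinase is known to modify the same site, titrate it alongside yours. Test nucleosomes too, since free H2B may behave differently.

If R is similar across forms and the mutant stays inactive, report direct phosphorylation in vitro, with its relative efficiency. If cleavage removes only H2B labelling, report that it depends on the tagged preparation. If both signals go, suspect damaged enzyme and repeat the digestion. Describe a missing band as undetectable in this assay, since another readout or nucleosome design might reveal weak activity.

For now, your draft can say, "The GST-fusion preparation phosphorylated H2B, and tag independence remains untested." Any claim about cells will need separate experiments.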